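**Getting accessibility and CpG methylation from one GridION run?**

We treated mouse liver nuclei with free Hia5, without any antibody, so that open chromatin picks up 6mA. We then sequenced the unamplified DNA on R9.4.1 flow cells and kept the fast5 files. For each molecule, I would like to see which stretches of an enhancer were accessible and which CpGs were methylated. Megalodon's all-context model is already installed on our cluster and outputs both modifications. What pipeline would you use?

**Best answer**

Get your CpG calls from Nanopolish or nanoHiMe. Hia5 loads open enhancers with 6mA, which shifts the current around neighbouring CpGs, and Megalodon's all-context model then loses much of its CpG accuracy. The two hidden Markov model callers hold up, even though Nanopolish does not model 6mA at all.

1. Basecall with Guppy's standard high-accuracy model and map with minimap2.
2. Run `nanopolish index`, followed by `nanopolish call-methylation`.
3. Count log-likelihood ratios of at least 1.5 as methylated and those of −1.5 or lower as unmethylated. Leave the rest out of your fractions.
4. Score 6mA separately with nanoHiMe in windows of about 50 bp, since shorter ones are less accurate. A sample without Hia5 will help you choose the cutoff.
5. Merge the outputs by read identifier and position.

The evidence is narrow, covering one Megalodon model, so compare your calls with liver bisulfite data. Look at correlation and mean signed difference in open and closed chromatin separately, because a genome-wide figure can conceal trouble at enhancers.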